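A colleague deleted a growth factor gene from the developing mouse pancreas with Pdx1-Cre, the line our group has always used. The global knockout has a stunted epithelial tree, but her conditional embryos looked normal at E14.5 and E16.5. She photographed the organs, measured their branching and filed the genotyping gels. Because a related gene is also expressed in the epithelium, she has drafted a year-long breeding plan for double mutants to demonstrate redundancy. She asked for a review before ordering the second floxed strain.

Most people would go straight to the double mutant, as she has. However, compensation is only worth invoking once the first gene is known to be gone, and her gels do not show that. An early driver can leave patches of intact cells whose growth factor supports the rest. A double mutant could then look normal for the same reason.

She should first hybridize sections from the branching stages with a probe lying entirely within the floxed exon, alongside controls. She should also try an independent driver such as Ptf1a-Cre, verify its deletion and include Cre-only embryos. A driver that starts later can still reveal what the first one missed. Laboratories have had mixed results, so she needs to test both on her allele.

I would score the global knockout's traits at several stages and count affected embryos. If loss proves near-complete and development stays normal, the paralog cross is justified. Until then, her proposal should say that this genotype showed no defect at E14.5 or E16.5, and that an epithelial requirement has not been excluded.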